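A cardiac physiologist would naturally assume that if a potassium channel blocker lengthens an action potential, that channel was helping to end it. But JNJ303, which blocks the mammalian current IKs, lengthens zebrafish action potentials while hardly touching the fish channel. Something else, still unidentified, is probably responsible, and IKs gets undeserved credit.

A drug's name records where it was characterized. In a new species, its effect comes from whichever susceptible proteins happen to live there. Keep that in mind as we move to a pond.

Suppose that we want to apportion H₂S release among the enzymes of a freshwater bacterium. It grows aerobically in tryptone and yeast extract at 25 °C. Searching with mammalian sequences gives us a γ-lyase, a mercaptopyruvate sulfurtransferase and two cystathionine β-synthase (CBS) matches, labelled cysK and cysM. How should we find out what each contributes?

You might reach for aminooxyacetate, or AOAA, the mammalian CBS inhibitor. That would be our JNJ303. This time, though, we can name the likely unintended targets. CysK and CysM are cysteine synthases, and carry the cofactor that AOAA attacks. And because they consume sulfide, the error would run the other way. Treated cultures could release more, leaving us with a producer that apparently makes less than nothing.

In Shewanella oneidensis, 50 μM AOAA does raise H₂S, even in rich medium, most likely by blocking CysK's consumption. Deleting cysK also raises it. We should suspect the same in our isolate, and test it. Sort the candidates into producers and consumers by their annotated reactions. Delete and complement each, and measure H₂S by methylene blue, corrected for cell density. Then try 50 μM AOAA on the parent and the cysK mutant. If it acts through that sink, release should climb in the parent and barely move in the already elevated mutant.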